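Why would averaging make two mayonnaises look alike? I read that full-fat mayonnaise lubricates better than thickened, reduced-fat versions on the first friction sweep, but hardly at all on the second, probably because the thickened ones break down and release oil. Pooling the sweeps waters down the contrast. Evidently a combined figure can miss what happens in just one portion.

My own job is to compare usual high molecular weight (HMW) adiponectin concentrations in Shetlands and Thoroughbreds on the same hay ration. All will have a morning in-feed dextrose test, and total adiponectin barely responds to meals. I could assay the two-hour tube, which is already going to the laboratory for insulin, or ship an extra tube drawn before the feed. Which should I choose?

The convenient option relies on a combined figure to speak for one constituent, whose response the others could muffle. Total adiponectin is my pooled friction curve, and HMW my first sweep. Mayonnaise can't tell me the direction, but in horses and ponies HMW is known to climb some 20–50% by two hours while the total looks flat. The reason is unknown. Ponies tend to climb further, so even identical timing could flatter my Shetlands and create or conceal a breed difference.

I'll ship the extra tube, since post-test HMW can't stand in for resting HMW. Every animal will go at least three hours without hay or concentrates and be bled immediately before the dextrose. The two-hour draw will be for insulin and glucose only.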